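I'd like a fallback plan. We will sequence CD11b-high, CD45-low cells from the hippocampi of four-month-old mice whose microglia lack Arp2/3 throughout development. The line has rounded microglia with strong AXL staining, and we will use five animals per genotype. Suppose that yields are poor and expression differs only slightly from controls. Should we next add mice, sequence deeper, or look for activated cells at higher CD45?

All three options keep an entry requirement that was defined on healthy cells. Wherever a disturbance weakens the identifying signal, the sample is enriched for whatever was disturbed least. Virologists meet this when cells dying of a fluorescent virus go dark, and the most advanced infections get scored as no infection.

Your requirement is bright CD11b. Cells failing it would go to waste, giving both a poor yield and a deceptively mild profile. More mice or reads would not bring them back.

After developmental Arp2/3 loss, microglia can remain CD45-low even with raised AXL, so the histology gives no grounds for searching higher. They can instead separate into CD11b-high and markedly CD11b-low populations, and the dim ones appear to be the most altered. This rests on one model, and nobody knows its cause.

Gate live CD45-positive singlets, remove CD3, CD19, Ly6C and Ly6G events, and view all CD11b intensities against a fluorescence-minus-one control. Don't require P2RY12 or TMEM119, which can also fall. If the CD45-low band holds two populations, sort and sequence both.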